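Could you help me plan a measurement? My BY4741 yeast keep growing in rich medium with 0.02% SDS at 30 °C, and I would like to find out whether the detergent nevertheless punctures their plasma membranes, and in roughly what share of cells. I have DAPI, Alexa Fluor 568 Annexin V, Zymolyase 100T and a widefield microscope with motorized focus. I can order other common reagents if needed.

Most people would first add DAPI and count bright cells. Expect that to miss most wounds, which appear to reseal quickly using calcium. Counting all Annexin V patches errs the other way, because ordinary bud scars stain too. Here is what I would do.

1. Digest three-hour SDS and mock cultures with about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol for 60–90 minutes at room temperature.
2. Label with Annexin V for 20 minutes, counterstain with Calcofluor white, and take complete z-stacks.
3. Above all, judge chitin by shape. Drop patches on rings, but accept those on spots, which indicate wounds.
4. Divide cells with an off-scar patch by all cells scored and multiply by 100. Log burst or wholly stained cells separately.
5. Look for mostly scar-bound patches in your mock, since this background rests on little published work.
6. Expose undigested cells to DAPI for 15 minutes, with and without SDS, each with and without 20 mM EGTA. Heavy uptake confined to the combination supports puncture and repair. Treat that percentage cautiously, because chelation may weaken cells.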